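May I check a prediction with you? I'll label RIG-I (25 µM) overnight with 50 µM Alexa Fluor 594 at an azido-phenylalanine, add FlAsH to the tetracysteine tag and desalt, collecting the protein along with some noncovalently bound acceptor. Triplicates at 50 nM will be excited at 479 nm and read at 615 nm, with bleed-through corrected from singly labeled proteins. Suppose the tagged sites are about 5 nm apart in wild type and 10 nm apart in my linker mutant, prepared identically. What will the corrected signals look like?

If I imagine this misleading me despite good controls, I trace it to the acceptor carried through desalting. Dye stuck near FlAsH could accept energy regardless of where the azido-phenylalanine sits. Donor-only protein has no acceptor and acceptor-only protein has no donor, so neither reveals that transfer, and it survives correction.

How large would it need to be? Taking a rough Förster radius of 5 to 6 nm, I expect 50 to 75% transfer at 5 nm and only 2 to 4% at 10 nm. A little adsorbed dye could therefore dominate the mutant's signal. Erasing the difference, however, would require it to capture most of the donor energy or greatly outnumber the covalent label. That seems unlikely with only two dye equivalents supplied, followed by desalting and dilution to 50 nM, which favours release of weakly bound dye. Released dye is too dilute for transfer, and its direct excitation subtracts out if I scale the correction to each sample's acceptor content. Identical preparation should leave a similar background in both proteins.

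I therefore expect clearly higher corrected emission from wild type and a low signal from the mutant, probably somewhat above what 10 nm alone predicts. I wouldn't convert that residual or the ratio into a distance. To measure the background, I would take tetracysteine-tagged RIG-I lacking the azide through both labeling steps and the same desalting.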